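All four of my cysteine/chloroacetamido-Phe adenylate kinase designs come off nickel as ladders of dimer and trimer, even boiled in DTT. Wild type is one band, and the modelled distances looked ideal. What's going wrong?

Suspect the His tag and nickel purification first, since they can give oligomers even at good staple sites. The chloroacetamide is probably reacting with cysteine on another molecule. The resulting thioether survives boiling in DTT, and each dimer has spare reactive groups, so a ladder grows. Crowding on nickel or attack by tag histidines might contribute, but the cause is uncertain.

Before redesigning, remake one or two designs untagged (for a C-terminal tag, insert TAA before it). Purify by ion exchange suited to your enzyme's pI, working cold near pH 7. Then staple overnight at 5 µM or less and pH 8.5, adding about 100 µM Ap5A if you designed against the closed state. Keep thiols out of these buffers, and remove Ap5A before assays. Compare with tagged protein on a gel, though some dimer may remain.

To find out when crosslinking happens, run an anti-His blot of your current cells boiled directly in reducing sample buffer beside lysate and eluate. If the ladder appears during purification and you need nickel, use more resin and dilute immediately. If it is already in the cells, also induce more weakly at 18 °C.

If untagged protein still ladders, consider geometry. The LID and AMP-binding domains move a long way: ideal distances in a closed, ligand-bound structure may be out of reach in the open enzyme. Choose pairs within the rigid core that face each other in both conformations. Also test a variant without the engineered cysteine. If it still ladders, replace any native cysteine, such as Cys77 in the E. coli enzyme.

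Existing oligomers cannot be rescued, but gel filtration may recover useful monomer. Check it for the 36 Da loss that indicates stapling.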